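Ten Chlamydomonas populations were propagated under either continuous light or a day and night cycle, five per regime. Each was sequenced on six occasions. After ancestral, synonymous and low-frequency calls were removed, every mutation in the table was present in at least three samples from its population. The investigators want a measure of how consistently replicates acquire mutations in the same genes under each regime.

Pool each population's mutated genes and compare mean Jaccard similarity between regimes, permuting population labels.

To derive it, suppose lasting mutations hit S genes in both of two populations and U genes in either. Their similarity is J = S/U. Mutations detected just once can add T private genes, giving S/(U + T). Unequal T can therefore mimic a treatment effect, which frequency cutoffs and chance corrections cannot reliably remove, so one normally compares with and without those mutations. Here every mutation appears at least three times. Thus T = 0, and ordinary pooling already gives S/U.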